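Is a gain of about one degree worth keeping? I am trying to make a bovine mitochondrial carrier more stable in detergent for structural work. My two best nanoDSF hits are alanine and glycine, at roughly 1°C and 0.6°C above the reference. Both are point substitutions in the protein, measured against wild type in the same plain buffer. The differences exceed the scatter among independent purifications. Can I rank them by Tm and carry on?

You can rank them as usual. Shifts this small are suspect when free glycine or alanine is added to the sample, since 10 mM can stabilize a carrier by up to about a degree whatever its substrate. Claiming recognition then requires checking carriers that transport unrelated compounds.

Your amino acids are residues in the chain, and the solution is unchanged, so there is no additive to cause that effect. Calculate Tm(mutant) − Tm(wild type), take the better variants forward, and confirm that they still transport before starting structural work.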